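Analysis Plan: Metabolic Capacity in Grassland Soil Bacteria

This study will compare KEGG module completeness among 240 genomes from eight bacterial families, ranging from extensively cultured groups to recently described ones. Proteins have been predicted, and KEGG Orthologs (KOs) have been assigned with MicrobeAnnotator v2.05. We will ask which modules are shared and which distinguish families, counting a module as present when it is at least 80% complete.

The primary correction will be exclusion of all KOs lacking a numeric threshold in our KOfam release's metadata, including calls attributed to KOfam. The annotator imposes no score or e-value requirement on these profiles, so its raw output would overstate shared capacity. Excluded hits will be reinstated only on reaching the minimum score of the profile's constituent sequences. Modules relying on KOs we cannot rescore will be recorded as unassessed.

Remaining hits will be retained if they satisfy their thresholds. Because this disadvantages less studied families, unannotated proteins will be searched again without filtering. Hits will qualify at an e-value ≤ 1e-5 and a bit score ≥ half the threshold, and assignment will require that every qualifying hit identify the same KO. Completeness will then be derived from each protein's best accepted hit by e-value.

We will report completeness at each stage and audit unexpectedly widespread short modules. As the recovery rule lacks experimental validation, calls underlying family differences will be checked against reference alignments, conserved domains, and gene context.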